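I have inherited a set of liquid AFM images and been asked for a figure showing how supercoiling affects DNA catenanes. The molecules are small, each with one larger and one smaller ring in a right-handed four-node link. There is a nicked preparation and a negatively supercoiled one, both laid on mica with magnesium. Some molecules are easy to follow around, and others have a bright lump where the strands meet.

A rushed figure would call the open molecules relaxed and the lumpy ones supercoiled, and could get the story backwards. I need to consider what survives landing. A closed ring keeps its linking number, but with magnesium most of its negative writhe can turn into twist, leaving few plectonemic crossings.

What else could make a lump? The right-handed link pushes the larger ring toward positive writhe. With a nick, that ring can fold into a loop collared by the small one. Negative supercoiling works against this. So I should expect more lumps after nicking.

I'll first request unlinked plasmids, nicked and supercoiled, in the same buffer to confirm that plectonemes really are scarce. Then I'll count crossing regions and branches for every catenane and plot the open, clustered, taut, bow-tie and unclassified fractions. Filtering for traceability must come afterward, or I'd throw away the very lumps I'm comparing.

My caption will present the mechanism as likely but unconfirmed, and restrict the claim to this geometry and surface.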